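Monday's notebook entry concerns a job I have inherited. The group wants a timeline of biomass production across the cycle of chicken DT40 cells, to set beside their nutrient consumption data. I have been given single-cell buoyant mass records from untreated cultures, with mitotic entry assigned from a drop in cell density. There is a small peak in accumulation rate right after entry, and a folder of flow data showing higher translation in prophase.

That density drop tells me the cells are swelling exactly when the peak appears. The water weighs almost nothing in medium, but any ions coming with it would register. The flow data cannot tell me which process made the peak.

I need new records with vehicle and with swelling blocked. I'll begin with 10 µM EIPA, added two hours before mitosis and kept in, and adjust until density stays steady while G2 growth continues normally. That will erase the entry marker, so I must time entry independently, perhaps by imaging chromatin.

Reading once a minute, I'll fit the final 30 minutes of G2 and first 15 of mitosis, normalise each slope to its mean mass, and take their ratio. Short sliding fits will show whether I've strayed into the slowdown before metaphase.

I must also repeat the translation assay in both conditions. Only if EIPA leaves it alone will the treated rate go into the timeline. I can't borrow a correction, because the evidence is slim, comes from mouse cells, and suggests that stocks differ.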